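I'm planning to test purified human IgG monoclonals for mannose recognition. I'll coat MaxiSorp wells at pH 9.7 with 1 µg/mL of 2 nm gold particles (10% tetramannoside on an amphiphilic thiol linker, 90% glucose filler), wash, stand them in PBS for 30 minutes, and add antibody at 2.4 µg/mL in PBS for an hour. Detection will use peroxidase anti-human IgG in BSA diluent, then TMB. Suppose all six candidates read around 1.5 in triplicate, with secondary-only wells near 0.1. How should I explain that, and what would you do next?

Start with what is covering the plastic when your antibody arrives. MaxiSorp is designed to adsorb IgG, and an ordinary ELISA relies on the coating and a blocking protein to occupy that surface first. Your 30 minutes in PBS blocks nothing, and the antibody is added without carrier protein or detergent.

Could the particles cover the well themselves? Assuming 100 µL, you add 100 ng. As a rough estimate, that amount of 2 nm gold with its ligand shell would cover only a tenth or two of the wetted surface even if all of it stuck, and these small, hydrophilic particles may stick poorly. Plenty of plastic remains free. An hour with 2.4 µg/mL IgG in PBS is essentially a standard antibody coating step, easily enough to give 1.5 regardless of specificity.

The secondary-only wells cannot reveal this. They contain no human IgG, and the conjugate arrives in excess BSA, which keeps it off the plastic. They would read 0.1 whether or not your candidates recognise mannose.

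Binding to the gold or amphiphilic linker is also possible, but the dense sugar shell should limit access. Six different antibodies would all have to bind it similarly, which is much less likely than their sharing IgG's normal affinity for MaxiSorp.

I would explain the uniform signal as probable direct adsorption of the antibodies to unblocked wells, which says nothing either way about mannose recognition. Run particle-free wells and an irrelevant human IgG through the present protocol, and I expect both to read high. Then repeat with 1% BSA blocking and antibodies titrated in BSA with about 0.05% Tween 20. Include uncoated blocked wells, glucose-only particles with matched linker, and a known binder such as 2G12 or labelled concanavalin A to confirm that the coating survives, raising its concentration if needed. Count a candidate as positive only if it prefers the mannoside particles and free mannoside competes for binding.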